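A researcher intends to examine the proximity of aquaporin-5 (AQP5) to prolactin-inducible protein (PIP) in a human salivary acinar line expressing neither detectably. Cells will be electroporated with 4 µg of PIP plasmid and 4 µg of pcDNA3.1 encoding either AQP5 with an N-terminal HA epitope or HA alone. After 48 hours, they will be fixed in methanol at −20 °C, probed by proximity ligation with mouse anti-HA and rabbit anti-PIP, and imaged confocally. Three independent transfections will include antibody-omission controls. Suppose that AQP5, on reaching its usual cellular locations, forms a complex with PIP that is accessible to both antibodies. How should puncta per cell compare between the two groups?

Let's follow what each step does to the complex. We first put HA on the N-terminus of AQP5, which could disturb trafficking. To erase the difference, it would have to keep nearly all the AQP5 away from PIP. That is unlikely for a nine-residue tag placed away from the C-terminal region that largely governs trafficking.

Next, cold methanol extracts lipids and can lose soluble protein, including some free PIP. However, it precipitates membrane proteins and their partners largely in place, and the linear HA epitope tolerates it well. With both epitopes accessible, we might lose some puncta, but hardly all of them.

Finally, electroporating two plasmids gives us overexpression and some chance proximity. The HA-only peptide is probably degraded or washed out, so that control measures assay background better than it measures crowding. This limits a claim of direct binding, but does not reverse the comparison.

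We should therefore see clearly more puncta per cell with HA-AQP5 plus PIP, at the plasma membrane and in cytoplasmic compartments where the two meet. HA alone plus PIP should give few or none, close to the antibody-omission controls. We would read that as AQP5 and PIP lying within roughly 40 nm of each other.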